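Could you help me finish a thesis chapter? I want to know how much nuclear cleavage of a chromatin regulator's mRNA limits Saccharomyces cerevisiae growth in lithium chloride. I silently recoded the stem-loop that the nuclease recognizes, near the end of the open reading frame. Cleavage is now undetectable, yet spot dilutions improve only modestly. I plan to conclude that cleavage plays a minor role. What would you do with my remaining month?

Calling cleavage minor could be wrong, because recoding can create a splice acceptor that feeds transcripts into spliceosome-mediated decay and hides some rescue. Inspect your edit for new acceptors downstream of a donor, including cryptic donors. Build a small in-frame deletion at the loop, confirming protein function and loss of cleavage. Then disable any candidate donor, alone and in the recoded gene. If that raises rescue to the deletion's level but does little alone, suspect added splicing. Check junctions by RT-PCR, and estimate from an allele with no new ones.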